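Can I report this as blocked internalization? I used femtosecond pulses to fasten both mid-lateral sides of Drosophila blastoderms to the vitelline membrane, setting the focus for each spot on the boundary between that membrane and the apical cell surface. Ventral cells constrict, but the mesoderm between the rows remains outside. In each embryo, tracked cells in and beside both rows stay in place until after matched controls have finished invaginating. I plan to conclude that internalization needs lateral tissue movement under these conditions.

Yes, that is the appropriate reading, and you can go ahead with your comparison against controls.

The usual worry with this manipulation arises when the spots are placed in the cytoplasm, about 2–5 μm below the tissue surface. Such attachments resist at first but later let go, allowing delayed invagination. A short recording can hide the weakness because the flanks have not yet begun their normal ventral shift.

You set every spot on the boundary with the vitelline membrane, which is where lasting attachments form. That guidance is based on bench experience, but your tracks provide the direct confirmation: both sides remained attached throughout the relevant period. You have no release to account for and no reason to change the focus.

Align treated and control movies by the onset of apical constriction, then report apical area and furrow depth over time. Include a kymograph crossing both rows and state the focal position in your methods. Constriction without internalization is the expected behaviour when both flanks are held.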